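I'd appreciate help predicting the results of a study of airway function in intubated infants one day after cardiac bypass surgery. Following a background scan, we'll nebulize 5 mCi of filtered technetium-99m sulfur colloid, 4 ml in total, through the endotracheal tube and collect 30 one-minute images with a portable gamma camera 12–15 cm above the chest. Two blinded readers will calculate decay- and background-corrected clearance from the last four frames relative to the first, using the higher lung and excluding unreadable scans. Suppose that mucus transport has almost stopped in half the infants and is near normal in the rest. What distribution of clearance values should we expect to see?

Expect two groups of about equal size, one clustered near zero and a broader one with clearly positive clearance, very roughly 10–30% over the half hour. The tails may overlap, and a small sample may look more like a pile near zero with a spread to the right than two neat peaks.

I did consider whether a bedside setup could miss clearance in such small lungs and make everyone look impaired. That would require too few counts, or tracer that barely reaches ciliated airways. Nebulizer delivery through an infant tube is inefficient, but even 1% of 5 mCi is about 2 MBq. That should give roughly thousands of counts per lung each minute, with counting error of a few percent, well below the expected difference. Narrow infant airways also catch a substantial share of the aerosol, and sulfur colloid is not appreciably absorbed, so it stays put unless mucus carries it away. The camera distance blurs detail, but you only need the fraction leaving a whole lung, and each infant's first frame normalizes for the delivered dose.

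The stalled group should therefore read within several percentage points of zero. Noise will produce a few negative values, while choosing the higher lung will nudge the average slightly upward. Infants with working transport will vary more, because centrally deposited tracer clears faster than peripheral tracer. The overall mean will fall between the groups, so plot the individual values.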